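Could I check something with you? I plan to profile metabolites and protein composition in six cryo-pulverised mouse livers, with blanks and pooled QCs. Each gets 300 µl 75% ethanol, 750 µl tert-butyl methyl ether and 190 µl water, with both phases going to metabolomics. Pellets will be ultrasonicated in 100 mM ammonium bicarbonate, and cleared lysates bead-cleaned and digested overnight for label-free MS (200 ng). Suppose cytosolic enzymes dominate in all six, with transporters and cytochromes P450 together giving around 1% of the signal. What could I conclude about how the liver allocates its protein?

Your ammonium bicarbonate has no detergent or chaotrope, and you clear the lysate afterwards. Solvent-precipitated membrane proteins redissolve poorly in that buffer, even with sonication, so much of the transporter and P450 content will be discarded with the debris. Cytosolic enzymes really are abundant in liver, but this loss exaggerates their share. All six samples would have the same bias, and neither blanks nor pooled QCs would expose it.

So the 1% describes what redissolved, and you couldn't infer the liver's allocation from it. I'd solubilise the pellets in 1–2% SDS, which your bead cleanup removes, and analyse one leftover bicarbonate residue that way to see what was missed.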